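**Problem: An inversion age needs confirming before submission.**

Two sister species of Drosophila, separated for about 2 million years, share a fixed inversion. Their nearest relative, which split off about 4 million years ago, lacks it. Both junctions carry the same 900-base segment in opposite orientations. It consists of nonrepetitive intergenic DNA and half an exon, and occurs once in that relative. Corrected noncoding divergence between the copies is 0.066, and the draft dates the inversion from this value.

**Check:** Copy divergence overstates an inversion's age when the break separated an older tandem pair. Suspect that when complete genes occupy both ends, or a close uninverted species has adjacent copies. This segment is an arbitrary fragment, single in the nearest relative, as expected when repair of staggered breaks creates the duplication and inversion together.

**Action:** Keep the calculation. Using the Drosophila neutral rate of 0.011 per site per million years, T = K/(2r) = 0.066/0.022 = 3 million years. That fits the 2 to 4 million years allowed by the species splits. Report it, with its uncertainty, as the inversion's age.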